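Dear colleague,

A large circular plasmid sits in the well of a pulsed-field gel until a nuclease opens it. It may then run exactly as far as a linear plasmid from the same bacterium, and the two get counted as one. A position that already has an explanation seldom gets a second, whatever else is lying there. I thought of this over your plan.

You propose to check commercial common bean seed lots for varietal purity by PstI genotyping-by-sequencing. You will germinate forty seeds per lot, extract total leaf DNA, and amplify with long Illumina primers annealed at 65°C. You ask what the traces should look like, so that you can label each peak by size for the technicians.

Those labels would depend on migration alone, just as the plasmid count does. Expect a broad library, quite possibly dwarfed by a spike near 90 bp. Primer dimer is the ready explanation, your equivalent of the linear plasmid, and would send the technicians off replacing good reagents.

No trace could tell you this, but in bean that spike is most likely copied from mitochondrial DNA, apparently because the primers bind it imperfectly. Since it competes with the library, relabelling isn't enough. Suspend the ground leaf in buffer containing 0.5% Triton X-100, spin for 10 minutes at 200 g, and pour away the released organelle DNA. Extract the pellet, and amplify in two steps, at 95°C and 72°C. Before size selection, you should then see the broad library with little or no spike.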